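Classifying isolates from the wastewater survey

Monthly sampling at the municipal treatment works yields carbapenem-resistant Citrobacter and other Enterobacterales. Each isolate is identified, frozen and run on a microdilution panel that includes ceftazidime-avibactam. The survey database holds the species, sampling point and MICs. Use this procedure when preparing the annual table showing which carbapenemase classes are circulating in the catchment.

1. Include NDM, VIM and IMP in carbapenemase PCR on every isolate, whatever its species or ceftazidime-avibactam MIC. This step matters most. Although avibactam leaves class B enzymes uninhibited, zinc-poor panel broth lets some producers pass as susceptible, so sorting by MIC can undercount them.
2. Divide the number of susceptible class B carriers by the total number of class B carriers. This gives our own miss rate, which other collections cannot reliably predict.
3. Examine susceptible carriers by carbapenem inactivation with and without 5 mM EDTA, because PCR also detects nonfunctional genes. In a carbapenemase-positive test, a zone gain of 5 mm or more supports class B activity, though a coexisting serine carbapenemase can obscure it. Sequence carriers lacking activity.
4. Retest active producers in replicate, unsupplemented and with several zinc sulfate additions spanning 0.07–0.17 mM, alongside control strains and growth controls. Requirements differ by strain, so an unchanged MIC excludes nothing. Evidence for this range is thin, and these paired tests check it locally.
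5. Tabulate classes from the direct tests. Report only unsupplemented MICs, since supplemented broth is unvalidated.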